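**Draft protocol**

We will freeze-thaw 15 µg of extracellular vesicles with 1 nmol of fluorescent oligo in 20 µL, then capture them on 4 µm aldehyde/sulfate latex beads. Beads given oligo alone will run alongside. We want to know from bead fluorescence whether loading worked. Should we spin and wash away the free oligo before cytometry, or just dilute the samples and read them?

**Comments**

Oligo sticking directly to latex is the usual concern, but your oligo-only beads will reveal that.

Washing a tiny sample does invite another question, because a cleanup misleads whenever the thing being measured leaves with the waste. Ultracentrifuging 15 µg of loaded vesicles can abolish nearly all their signal, probably through poor recovery, which is why uptake tests use the whole mixture and a matched free-oligo control.

That risk requires the vesicles to be pelleted on their own. Yours will ride on beads that sediment easily, and uncaptured vesicles would not count as bead signal anyway. Wash as usual.

1. Capture the loaded vesicles on the beads.
2. Pellet the beads at low speed and wash them.
3. Treat the oligo-only beads identically, and confirm that they are dark.
4. Gate on single beads and compare fluorescence.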